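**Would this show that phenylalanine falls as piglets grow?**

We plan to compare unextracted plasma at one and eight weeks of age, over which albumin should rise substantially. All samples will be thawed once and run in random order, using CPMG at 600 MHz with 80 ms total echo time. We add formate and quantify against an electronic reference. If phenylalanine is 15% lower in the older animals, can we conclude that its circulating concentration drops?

**Best answer**

Most readers will ask about instrument drift, but your random run order keeps that from masquerading as age.

The harder problem is that your groups differ in the very background that the measurement suppresses. A small molecule borrows the rapid signal decay of any large one it sticks to, so the more binding partner a sample holds, the less of the small molecule you see.

In human plasma, CPMG can miss up to a third of the phenylalanine this way. I would suspect something similar in pigs. Your older animals, having more albumin, would lose more signal, and a constant concentration could look like a developmental decline.

You can estimate the totals because binding in fast exchange broadens a peak in step with its loss. Fit the half-height width of one resolved phenylalanine line, and of formate, in every spectrum and in a well-shimmed protein-free standard with the same buffer, temperature and apodization. Take sample minus standard for each compound. Subtract the formate difference, which reflects shimming alone, from the phenylalanine difference. Then multiply that animal's concentration by about 1 + 0.567 × the result in Hz.

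Inspect the fits, since a 0.1 Hz error moves the factor by about 0.06. The slope is empirical, so check it in pigs against methanol-extracted aliquots from both ages. If it transfers, corrected values should agree within about 10%, and you can use them for the age comparison.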